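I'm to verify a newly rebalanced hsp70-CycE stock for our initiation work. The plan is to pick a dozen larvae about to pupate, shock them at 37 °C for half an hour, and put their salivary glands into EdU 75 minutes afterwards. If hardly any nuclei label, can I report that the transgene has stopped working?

That assumes that the strongest prompt gives the best chance of a response. But past some point, side effects can outweigh the extra drive. A thick anti-scarring coat on a hydrogel implant can cause more scarring than a thin one, probably because it is rougher.

Heat is what I might be overdoing, and prompt replication is what I'd lose. Even a sound stock labels poorly this soon after 37 °C, so I could discard good flies.

That temperature delays and spreads S phase entry, probably because cells recover unevenly from a transcription block. I'll give 30 minutes at 35 °C instead, keeping the late larvae for their low natural replication. I'll dissect at 70 and 90 minutes beside unshocked controls, expecting nearly complete labelling by 90, and sample later before condemning the stock.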